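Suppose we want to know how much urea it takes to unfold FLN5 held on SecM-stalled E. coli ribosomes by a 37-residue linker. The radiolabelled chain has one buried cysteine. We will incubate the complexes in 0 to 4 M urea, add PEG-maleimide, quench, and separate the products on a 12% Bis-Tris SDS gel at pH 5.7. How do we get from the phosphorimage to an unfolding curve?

Draw the quantification boxes separately in every lane, identifying the bands against an RNase A-digested portion run alongside. The reason follows from how the signal arises.

Unfolding exposes the cysteine, and PEG attachment moves that chain into a slower band. With background-corrected signals L and U for labelled and unlabelled peptidyl-tRNA, the folding readout is f = L/(L + U).

A box captures only some share of each band, say a and b, so we actually measure aL/(aL + bU). This equals f only when a = b, which we secure by enclosing both bands completely.

Fixed boxes would do that if the bands stayed level. However, peptidyl-tRNA runs lower after incubation at intermediate urea concentrations, despite the SDS. Bands slip out of the boxes, making a and b vary with urea.

The shift requires the tRNA, so digested chains migrate uniformly. Digest only after quenching, because release can alter folding, and keep the undigested portion to distinguish bound from released chains.

Finally, ribosomes dissociate at high urea. Fit f below about 3 M unless you have verified their integrity higher up.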